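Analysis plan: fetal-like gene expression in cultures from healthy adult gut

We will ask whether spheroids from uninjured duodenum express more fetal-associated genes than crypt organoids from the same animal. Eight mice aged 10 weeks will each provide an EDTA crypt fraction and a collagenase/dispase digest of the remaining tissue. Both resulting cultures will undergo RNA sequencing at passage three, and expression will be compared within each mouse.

Each pair requires a spheroid line, yet direct embedding of these digests reportedly succeeds in only around a third of mice. We will therefore use a Matrigel sandwich, which establishes them reliably. Washed cells will be spread in liquid EGF/Noggin/R-spondin medium on set gel for 1 h at 37°C. Medium and unattached material will be removed before the covering gel is added. Spheroid transcriptomes are very similar with either format. Crypts will go directly into domes, and we will fit the paired model with mouse as the blocking factor.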